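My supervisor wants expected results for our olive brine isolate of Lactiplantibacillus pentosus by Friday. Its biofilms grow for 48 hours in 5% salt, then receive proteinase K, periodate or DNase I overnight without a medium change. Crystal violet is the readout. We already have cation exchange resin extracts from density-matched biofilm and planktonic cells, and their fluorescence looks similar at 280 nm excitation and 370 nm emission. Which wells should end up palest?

I could borrow protease sensitivity from other lactobacilli, but relatives can give me the wrong direction. Our own fluorescence is a better clue. Similar protein-like signals hint at ordinary surface protein, with something else providing the scaffold.

DNA is a reasonable candidate. Two days of growth doesn't exclude it, and DNase can reduce staining in spent medium this salty. I'll pick the DNase wells as palest.

For proteinase K I'll predict unchanged or darker wells, and allow the same for periodate. Trimming surface proteins or sugars might slacken the layer without releasing it, letting more dye bind. That explanation is tentative, and I have no basis for numerical predictions.

Before we dose, I need the stock recipes, especially any SDS, so the controls match completely. I'll subtract the appropriate cell-free blank from every reading, divide treated by control, and test for departures on either side of one. I also want photographs and confocal biovolume from parallel wells. More color with no more biovolume would suggest changed dye uptake, whereas more biovolume would suggest growth or better retention.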